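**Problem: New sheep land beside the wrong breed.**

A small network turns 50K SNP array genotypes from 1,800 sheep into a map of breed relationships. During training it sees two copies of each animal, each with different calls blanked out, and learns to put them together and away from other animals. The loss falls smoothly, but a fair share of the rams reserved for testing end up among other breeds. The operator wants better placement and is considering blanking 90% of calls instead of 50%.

**Fix:** Make allele flipping the main augmentation. Blanking alone can leave roughly four times the held-out error, and heavier blanking is unlikely to help. The suspected, unproven reason is that surviving calls remain an exact fingerprint of each animal.

For each copy, draw a rate uniformly from 0 to 0.99. With that probability, change each homozygote to a heterozygote and each heterozygote to either homozygote at random. Leave these changes unmarked, and blank calls afterward as a supplement. Evidence beyond distinct breeds is thin, so compare both versions on the reserved rams.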